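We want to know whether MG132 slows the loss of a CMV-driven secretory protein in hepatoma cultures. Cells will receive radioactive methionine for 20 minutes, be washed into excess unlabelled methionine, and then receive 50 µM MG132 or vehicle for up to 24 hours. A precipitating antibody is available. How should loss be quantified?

A broadly acting drug is being judged through an introduced gene. Such treatments can change production, which misleads whenever newly made molecules count towards the signal. Degrading the gene activators CBP and p300, for example, can raise an introduced protein's abundance, possibly concealing weaker chromosome binding.

Here, too, production may well change. Despite a constitutive promoter, prolonged high-dose MG132 can lower transgene mRNA and reduce protein severalfold in cells and medium. However, labelling ends before the drug arrives. Both arms start with the same radioactive population, and later synthesis is essentially invisible, however much it falls.

Use the ordinary pulse-chase analysis. Immunoprecipitate from cells and medium at each time, add the radioactivity in the two bands, and divide by the starting value. Plot the fraction remaining and compare the slopes.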